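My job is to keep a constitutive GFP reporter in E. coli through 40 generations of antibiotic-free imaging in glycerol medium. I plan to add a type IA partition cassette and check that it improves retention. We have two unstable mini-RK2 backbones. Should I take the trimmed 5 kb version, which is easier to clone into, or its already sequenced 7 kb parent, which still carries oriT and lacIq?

Either way, I would be putting a protein that creeps along DNA onto a very short circle. Proteins like that can silence genes some distance from where they load, and a compact vector leaves those genes nowhere to hide.

For me that means ParB leaving parS and reaching trfA, the marker or GFP. I could get poor retention or dim cells and discard a good cassette. Two extra kilobases are no dependable buffer, because ParB can cover several.

The parent does offer something useful, though. Its lacIq overproduces LacI, which probably stops ParB when bound in its way. I will take the parent and give the repressor somewhere to sit, with one symmetric, high-affinity lac operator on either side of the complete cassette. The replicon, marker and GFP stay outside. Adding those operators to the trimmed version would leave me depending on the host's meagre supply of repressor.

I will keep IPTG and lactose out of the medium. Since this arrangement has had little testing, I will compare retention with the empty parent at 20 and 40 generations before booking the microscope.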